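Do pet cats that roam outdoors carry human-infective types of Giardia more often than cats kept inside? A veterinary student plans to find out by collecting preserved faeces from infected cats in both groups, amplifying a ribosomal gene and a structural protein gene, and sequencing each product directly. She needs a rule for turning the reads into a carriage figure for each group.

Each read represents only what one assay amplified. Matching reads therefore establish presence without excluding anything else, and cats giving F at 18S and β-giardin can indeed give B at glutamate dehydrogenase. It follows that every sample needs all three loci, and that, for each group:

Minimum carriage = cats with A or B at any locus ÷ infected cats tested.

She could safely write that disagreements "likely reflect assay preference", whereas "result from assay preference" would overreach. She should report both minimums and describe other typed cats as "no A or B detected".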